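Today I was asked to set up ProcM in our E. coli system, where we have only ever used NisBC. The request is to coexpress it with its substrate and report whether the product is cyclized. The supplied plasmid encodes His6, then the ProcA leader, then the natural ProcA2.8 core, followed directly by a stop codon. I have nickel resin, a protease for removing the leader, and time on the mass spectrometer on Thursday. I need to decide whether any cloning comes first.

Since we are changing synthetase, I should check what the new enzyme will actually be given. Tags and linkers attached to a core are part of the substrate. A highly charged FLAG near the ring can be acceptable to NisBC and still prevent cyclization by ProcM, even behind the correct leader. If I were carrying over that sort of reporter, I would build an HA version to run beside it.

Here, though, everything downstream of the leader is a natural ProcM core. The only tag is His6 at the far end of the leader, a routine arrangement for these precursors. There is no tag by the ring to exchange, so I will use the plasmid as supplied.

1. I will verify both plasmids by sequencing and transform E. coli with the pair. A second strain will get the precursor and an empty vector, to give me unmodified peptide for comparison.

2. I will grow and induce the strains under identical conditions, then purify both precursors on nickel resin.

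3. I will remove the leaders, desalt the cores, and keep the samples reduced so that disulfides do not confuse the masses.

4. I will compare intact masses. Each dehydration removes 18 Da, so dividing the mass loss by 18 gives the number of dehydrated sites.

5. I will fragment the dehydrated product, because ring closure leaves its mass unchanged. Suppressed cleavage within the expected rings, at bonds that do break in the control, will support cyclization.

6. I will report dehydration and ring formation separately. If the peptide is unmodified, I will check that ProcM is expressed and soluble, and then revisit the induction conditions.

No cloning is needed, and I can start the transformations as soon as the plasmids are verified.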